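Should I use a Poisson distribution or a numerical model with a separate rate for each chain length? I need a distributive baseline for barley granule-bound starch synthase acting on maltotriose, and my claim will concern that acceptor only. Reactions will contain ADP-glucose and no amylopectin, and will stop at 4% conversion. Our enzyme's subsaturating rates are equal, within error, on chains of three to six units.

Best answer: Poisson treats a starting material and all its descendants as equally reactive. It misleads when products grow into a range where the rate changes, since faster reuse can resemble several additions in one encounter. With this enzyme, that happens at eight units, where activity almost triples.

Your chains won't get there in any meaningful amount. At 4% conversion, distributive growth gives almost entirely four-unit product, with about 2% of products extended again and only a trace beyond that. Every length that contributes lies within your range of equal rates, so the numerical model would return the same answer. Use Poisson, with its mean set to the glucose incorporated per starting acceptor molecule.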